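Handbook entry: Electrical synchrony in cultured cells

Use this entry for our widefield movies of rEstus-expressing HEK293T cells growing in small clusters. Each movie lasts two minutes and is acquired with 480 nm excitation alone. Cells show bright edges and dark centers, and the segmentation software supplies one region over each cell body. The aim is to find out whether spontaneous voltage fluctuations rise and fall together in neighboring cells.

Keep the cell-body regions. They become misleading when F480/F400 is converted to millivolts, because internal sensor can be bright at 400 nm and make cells seem depolarized. These movies have no 400 nm denominator, and synchrony requires only relative changes.

1. Omit about the first second of light exposure, because shared photoswitching would resemble coordinated activity.
2. Trim each region away from neighboring membranes, including shared borders. This matters most, since light from one cell entering another's trace creates false correlation.
3. Extract the mean intensity per frame and subtract background, so that fractional changes are not diluted.
4. Fit a slow baseline F0 and calculate (F − F0)/F0, because common bleaching can also correlate unrelated cells. Dimming indicates depolarization.
5. Compute the Pearson correlation for each neighboring pair. Compare it with distant pairs in the same field to reveal shared artifacts such as lamp flicker.
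6. Report correlations and fractional changes, since brightness at one wavelength does not establish absolute voltage.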